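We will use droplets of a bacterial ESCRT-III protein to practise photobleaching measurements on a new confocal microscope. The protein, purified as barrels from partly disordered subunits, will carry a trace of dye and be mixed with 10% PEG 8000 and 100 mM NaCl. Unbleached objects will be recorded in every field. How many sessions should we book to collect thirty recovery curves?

Fading during acquisition is the obvious objection, but your unbleached references will correct for it.

The booking assumes, though, that a preassembled protein will behave like its free parts. Assembly probably sequesters the mobile regions that support condensation, leaving intact particles to aggregate in a crowder. Your barrels will probably give irregular clumps, and any number of sessions would then yield curves from the wrong material.

Book one pilot session first, and dissociate the barrels before PEG and salt are added. Premix in 4 M urea and dilute to a final 3 M, checking that this keeps your subunits apart while preserving their core. Confirm round droplets by microscopy. Cross-check with an assembly-defective mutant without urea, and use that mutant for the curves, since urea weakens the interactions you would be probing. Its recovery may be slow and incomplete, so allow at least ten minutes per curve, and set the number of sessions from the pilot.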